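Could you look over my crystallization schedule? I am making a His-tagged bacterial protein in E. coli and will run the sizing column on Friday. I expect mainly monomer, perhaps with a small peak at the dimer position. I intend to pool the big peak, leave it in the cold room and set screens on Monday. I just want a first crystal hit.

The small peak and the weekend wait both matter. One such protein reportedly crystallizes only from its minor dimer, and loses that ability in the cold even as dimer accumulates. Yours needs checking, so keep both peaks, concentrate them separately and screen each immediately.

Should you later want extra dimer, chill a small portion for three days and re-separate it. Scale that up only if its dimer crystallizes as well as fresh dimer in a reproducible condition at equal concentration. For now, move the column to a day when you can also set trays.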